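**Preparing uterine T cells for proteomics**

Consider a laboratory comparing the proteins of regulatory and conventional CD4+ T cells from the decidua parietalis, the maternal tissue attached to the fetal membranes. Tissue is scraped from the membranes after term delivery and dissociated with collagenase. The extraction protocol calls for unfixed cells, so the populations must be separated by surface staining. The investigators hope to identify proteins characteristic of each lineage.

A surface marker is a proxy for lineage, and its reliability depends on the tissue. In blood, Tregs are properly sorted as CD25-high CD127-low, and conventional cells as CD25-low CD127-positive. In decidua, a portion of Tregs display CD127, and the same rule yields an incomplete, possibly skewed sample. CD26, which conventional cells express and Tregs largely lack, offers a better boundary.

The reference population matters just as much. Both lineages raise PD-1 in this tissue. Although PD-1-high FOXP3-negative cells have been described as regulatory, their interferon-gamma and granzyme expression suggests conventional effectors. A reference stripped of them is biased towards resting cells, and common activation proteins may then be credited to Tregs alone.

Begin by labelling the suspension with a viability dye and antibodies to CD3, CD4, CD25, CD26 and CD127. Display live CD4+ T cells on CD25 and CD26 axes. Assign the CD25-high CD26-low region to Tregs. Assign the CD25-low/intermediate region, which should be mainly CD26-positive, to conventional cells, with an uncollected strip between the two. Place no CD127, PD-1 or TIGIT restriction on either.

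Next, calibrate the regions. Give an identically digested aliquot the same surface stain, then fix, permeabilise and stain it for FOXP3 and Helios. Locate the double-positive cells on both CD25/CD26 and CD25/CD127 plots, and calculate for each proposed gate:

Purity = double-positive cells in the gate / all cells in the gate

Recovery = double-positive cells in the gate / all double-positive CD4+ cells

Settle the boundaries using both measures over several donors, since a very pure gate can still miss many Tregs. Finally, sort and repeat the nuclear stain on a sample from each tube. Treat the Treg product as enriched, with some proteins contributed by contaminants.

The evidence is limited and experience varies among laboratories. Confirm the advantage locally, and again whenever the tissue, gestational stage or digestion changes.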